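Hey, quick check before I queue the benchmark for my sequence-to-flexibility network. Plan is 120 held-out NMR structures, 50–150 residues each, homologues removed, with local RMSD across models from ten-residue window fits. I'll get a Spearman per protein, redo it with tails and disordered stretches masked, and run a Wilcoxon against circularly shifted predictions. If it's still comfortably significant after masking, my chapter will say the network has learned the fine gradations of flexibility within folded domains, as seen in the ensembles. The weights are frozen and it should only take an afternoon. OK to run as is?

The design handles several familiar problems. Frozen weights and homologue removal limit leakage, local fits avoid artefacts from global superposition, and masking prevents floppy tails from carrying the correlation. Circular shifts also preserve the smoothness of the predictions. A significant result across 120 proteins would ordinarily look convincing.

Could a network with no knowledge of fine gradations pass anyway? After masking, each domain still contains helices, strands and loops. Ten-residue windows within helices usually superimpose very tightly, while those spanning loops vary more. A network that merely recognizes secondary structure from sequence would therefore earn a positive Spearman in most proteins. Shifting its predictions destroys their alignment with those elements, so the null would sit near zero, and the Wilcoxon would readily detect even a modest advantage. This seems very likely to produce comfortable significance whether or not anything finer was learned.

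Ensemble spread also reflects restraint density and refinement choices as well as motion. The phrase "as seen in the ensembles" partly covers this, but loops tend to have fewer restraints, which strengthens the same coarse pattern.

The benchmark can run, but as written it would not establish the chapter's claim. Add one control: within each masked protein, compute a partial Spearman that accounts for the helix, strand and loop content of each window, assigned from the structures, and report its typical size with a confidence interval across proteins. If a substantial correlation remains, the chapter can say that the network predicts ensemble variability beyond secondary structure. If little remains, the supported statement is that it distinguishes regular structure from more variable loops.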